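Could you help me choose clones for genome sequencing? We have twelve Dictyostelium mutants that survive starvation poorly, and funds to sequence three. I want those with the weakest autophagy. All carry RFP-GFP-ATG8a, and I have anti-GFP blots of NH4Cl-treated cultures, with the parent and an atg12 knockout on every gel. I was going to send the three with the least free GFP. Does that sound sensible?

Check the band near 54 kDa before choosing. With this reporter and treatment, autophagy can leave RFP-GFP intact and yield no detectable free GFP, so your ranking could reflect only background noise.

Confirm that this band also binds anti-RFP and weakens in the atg12 knockout, since constructs can differ. From background-subtracted anti-GFP signals, calculate RFP-GFP / (RFP-GFP + full-length reporter near 70 kDa). Count free GFP as additional product only if it is visible and autophagy-dependent. Sequence the three clones whose fractions are reproducibly lowest relative to the parent.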